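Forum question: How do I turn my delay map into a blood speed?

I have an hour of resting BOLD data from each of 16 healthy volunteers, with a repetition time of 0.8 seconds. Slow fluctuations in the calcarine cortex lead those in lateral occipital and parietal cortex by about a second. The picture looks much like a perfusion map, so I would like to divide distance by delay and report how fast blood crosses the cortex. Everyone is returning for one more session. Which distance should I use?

Best answer: I wouldn't divide by any distance. Your one second most likely reflects a slower local hemodynamic response in the later regions. Arterial arrival differs across healthy cortex by only about half a second, and visual neural latencies by under a tenth, while response timing varies by seconds. A trigger that reaches everywhere together can therefore look like a wave.

Findings differ between labs, and the direct evidence is limited to healthy visual cortex, so test this in your volunteers.

1. Filter the resting data to 0.01–0.1 Hz and upsample to about 0.2 seconds. For each voxel, find the τ within ±6 seconds that maximizes corr[voxel(t+τ), gray matter mean(t)].
2. Keep peak correlations above about 0.3, checking that cutoff against an autocorrelation-adjusted null for your scan length. Chance peaks can draw false paths.
3. Spend the return visit on the most telling test, which is to drive visual cortex all at once. Show a wide-field reversing checkerboard, 6 seconds on and 24 off, and map lags against the activated region's mean.
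4. Extract resting networks with spatial and then temporal independent component analysis. Map lags against each network's own time course.
5. Center the maps, correlate each with the global lag map over shared voxels, and test the Fisher-transformed correlations across volunteers.

If the checkerboard reproduces the resting order, your pattern needs no traveling trigger. Expect moderate agreement, and less from single networks, especially small ones.

Don't switch to a neural wave explanation without first correcting for regional timing, which your global lag map approximates. Global signal regression won't do that, even with voxelwise shifts, because network signals carry similar delays.

Transport does add delay in draining veins, and arrival probably covaries with response speed, so lag alone cannot separate them. I would report the lags as "most likely reflecting regional differences in hemodynamic response timing."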